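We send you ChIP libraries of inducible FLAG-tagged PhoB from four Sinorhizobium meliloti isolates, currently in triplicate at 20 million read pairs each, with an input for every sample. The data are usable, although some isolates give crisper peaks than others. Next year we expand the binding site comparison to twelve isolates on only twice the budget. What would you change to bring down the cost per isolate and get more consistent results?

I'd cut sequencing depth and most of the inputs, and put the savings into a second inducer dose. For a 6.7 Mb genome, 20 million pairs is far more than you need.

1. Aim for 4 to 5 million pairs per ChIP. First subsample your existing data, including the least crisp isolate, to confirm that the weaker peaks survive.
2. Sequence one pooled input per isolate at 5 to 10 million pairs. Each isolate needs its own because gene content and replicon copy number differ.
3. Run every isolate at two doses about fourfold apart, checked by FLAG Western. Even at equal PhoB levels, phosphorylation can differ and hide sites in more or less phosphorylated isolates, so compare enrichment site by site across doses, separating promoter from non-promoter peaks. Regulators vary in this, so pilot both doses by ChIP-qPCR in your crispest and weakest isolates.
4. Standardize phosphate status, harvest density, crosslinking and shearing. PhoB binding depends on phosphorylation, so check activation with a pstS transcript assay and a Phos-tag Western on cold, unboiled extracts.
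5. Check enrichment by qPCR at the pstS promoter against a negative region before making libraries, and repeat poor IPs.

With duplicates, that gives 60 libraries instead of your current 24, with roughly two thirds of the total reads. Library preparation will dominate the cost, so confirm that it fits the budget and pool everything for sequencing. Duplicates will identify strong sites, but weaken quantitative comparisons, so keep triplicates at one dose (48 libraries) if abundance and phosphorylation prove similar across isolates.

Use one antibody lot, spread replicates across processing days, and map each isolate to its own assembly. Spend any savings on an untagged control to identify FLAG artefacts.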